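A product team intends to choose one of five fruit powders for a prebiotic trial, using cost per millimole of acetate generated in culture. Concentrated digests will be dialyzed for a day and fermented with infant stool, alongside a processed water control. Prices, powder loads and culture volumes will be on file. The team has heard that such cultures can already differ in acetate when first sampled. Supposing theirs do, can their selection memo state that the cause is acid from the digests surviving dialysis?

**Question 1. Can the memo give that cause as a fact?**

No, but it can give it as the leading explanation. Cultures of concentrated food digests often differ in acids at the first sample, even after a day of dialysis. The odds favor acid that comes from the food or its digestion and stays through dialysis, with microbial production in the minutes before sampling a less likely source.

To check, the team can assay a few powders and the control in triplicate as uninoculated digest in medium, just after inoculation, at 30 minutes and at the endpoint. Acetate found before inoculation was not made by the stool microbes. A rise between the immediate and 30-minute samples means that baselines have to be drawn promptly.

**Question 2. How should the cost per millimole be calculated?**

The team should sample each vessel immediately after inoculation and again at the end, spinning the samples cold at once and storing the supernatants at −80 °C. The first calculation to use is final minus initial acetate for each vessel, less the same change in the control. Multiplying this value in mM by the culture volume in liters gives net extra millimoles. The cost of the powder used for that vessel is then divided by this amount. A powder with no positive gain gets no cost figure. Because acetate can also be consumed, the memo should label the result as cost per net millimole.

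**Question 3. Why would final concentrations risk the wrong purchase?**

Suppose a powder finishes 8 mM above the control but began 4 mM above it. Endpoint subtraction doubles its apparent gain and halves its apparent cost per millimole. Since starting amounts vary by food, the error can reorder the candidates. The team should choose on cost per net extra millimole, list the baselines, and postpone the ranking if those are missing.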